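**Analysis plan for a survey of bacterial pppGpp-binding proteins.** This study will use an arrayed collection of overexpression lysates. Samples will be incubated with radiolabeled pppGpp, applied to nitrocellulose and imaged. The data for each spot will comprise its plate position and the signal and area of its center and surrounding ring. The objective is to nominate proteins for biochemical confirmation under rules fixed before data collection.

**Primary design.** Every lysate will be measured with no competitor and with 100 µM unlabeled GTP, and a hit in either arm will advance. Completing both arms takes priority over repeats. GTP-binding proteins in lysates also capture pppGpp and can enlarge plate variation, so restricting competition to initial hits could permanently exclude selective binders. The untreated arm preserves genuine targets that GTP displaces.

**Qualification.** A pilot must show that GTP reduces empty-vector and GTPase signals while maintaining the separation of a known selective binder. Failure will prompt a GTP titration.

**Measurement.** Reactions will contain 10 µL lysate and 10 µL of approximately 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, plus GTP in the competed arm. About 2 µL will be spotted after 10 minutes at room temperature.

**Scoring.** Fraction bound will equal (inner signal − inner area × outer-ring signal per area)/total signal. Z will equal (fraction bound − plate mean)/plate standard deviation, calculated by plate and arm with added controls excluded. A hit is defined as Z above 2.5. The arms will be neither averaged nor required to agree, since each can find proteins that the other misses.

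**Interpretation.** Hits in the GTP arm will be provisionally classed as selective, whatever their untreated score. Hits confined to the untreated arm will be classed as probably binding GTP too. Raw fractions will accompany all scores to expose increases caused solely by reduced variation. Confirmation will require purified-protein binding curves and unlabeled competitors.

**Limitations.** Evidence for added discoveries is limited, so we will report how many confirmed binders each arm alone contributed. Background suppression is a proposed explanation, and clean lysates may benefit less. Replication or median-based scoring might also recover borderline wells, but their relative value is unknown. The GTP concentration is not an established optimum, and resistance to it will not be taken as proof of selectivity at millimolar cellular levels.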